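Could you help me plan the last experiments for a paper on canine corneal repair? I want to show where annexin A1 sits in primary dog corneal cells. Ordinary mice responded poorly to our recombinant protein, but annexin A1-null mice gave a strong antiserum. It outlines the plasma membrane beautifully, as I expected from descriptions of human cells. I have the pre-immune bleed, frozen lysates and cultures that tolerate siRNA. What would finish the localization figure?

Most people would first add a membrane marker and a pre-immune control. Both could look perfect if you were imaging annexin A2, which also binds membranes. Immunization can elicit antibodies against annexins the knockout mouse retains, and human expression patterns do not establish what dog cells contain.

1. Begin by blotting your corneal cultures for A1 and the other annexins beside an A1-rich sample, such as dog neutrophils. Run about 2–8 ng of each purified standard beside 25 µg of lysate, adjusting to bracket the signals. This matters most because, where A1 is scarce, weak binding to an abundant relative can explain the whole outline.

2. Knock down A1 and each candidate relative separately, and verify depletion independently. Blot and stain them alongside control cells. Signal that ignores A1 depletion but falls with A2 depletion points to A2.

3. If the serum cross-reacts, adsorb it against the purified relative and repeat the validation. If A1 is undetectable, move to cells that express it.

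Until these checks pass, write only that the antiserum labels the plasma membrane.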